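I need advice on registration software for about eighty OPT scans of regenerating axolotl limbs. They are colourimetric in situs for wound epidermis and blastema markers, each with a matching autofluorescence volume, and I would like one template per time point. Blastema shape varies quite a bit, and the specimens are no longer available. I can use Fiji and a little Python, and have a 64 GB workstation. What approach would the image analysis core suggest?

I would use ANTs through ANTsPy, with Fiji for preparation. It is free, builds average templates and handles substantial shape variation. Your workstation is ample, though I can't speak for what your own core supports.

Register the autofluorescence, then apply those transforms to the in situ volumes, so expression does not drive its own alignment. Start with your best time point.

- Check that the channels coincide, mirror limbs to the same side, and crop to a consistent stump length. Downsample copies to isotropic voxels, about 200 to 300 along the longest axis.
- Mask the tissue, excluding heavily stained regions from the matching. Precipitate quenches autofluorescence and creates false anatomical features.
- Align rigidly on the stump skeleton and amputation plane.
- Build each template with ants.build_template, using SyN for about four iterations and a balanced mix of probes.
- Register each limb with affine then SyN, starting with mutual information. Transfer signal with linear interpolation and labels with nearest neighbour.

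The main risk is forcing different blastemas into one shape. They have few internal features, so the warp inside is largely inferred. Keep it smooth, inspect Jacobian maps for extreme compression, and check a few independent landmarks. If a time point contains distinct shapes, such as bud and cone, split it if numbers allow.

Wound epidermis signal should stay at the surface, but where dark stain hides that layer, the fit loses its guide and signal may spread inward, falsely overlapping blastema markers. Use those scans for broad domains and flag overlap beside the epidermis as probably artefactual. Even good warps cannot reliably separate touching layers, and some genes occupy both, so check the unwarped scans before assigning a layer.

Where staining has obscured the tip, register filled tissue outlines or their distance maps instead. BigWarp in Fiji is good for rescuing individual failures by hand, and elastix is a useful alternative if ANTs proves slow. Should shapes vary too much to average, plot expression against normalised distance from the amputation plane and depth below the surface.

Since you cannot rescan, keep the originals read-only, including any raw projections, which let you redo poor reconstructions. Measure blastema length and volume before warping, as registration removes those differences.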